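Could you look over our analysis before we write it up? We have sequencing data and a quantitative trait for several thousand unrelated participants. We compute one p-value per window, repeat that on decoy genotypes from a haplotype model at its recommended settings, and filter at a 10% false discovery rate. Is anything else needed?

Yes, check the decoys and scoring in combination. Hidden Markov knockoffs like yours can overshoot with marginal p-values, even at 50 states, and removing rare variants offers no protection.

First, switch to the generally better calibrated sequential regression knockoffs. Predict each dosage from nearby variants beyond its tight cluster, plus knockoffs already made, and add shuffled residuals. Next, plant realistic effects in hundreds of simulated traits and rerun everything. Average the share of selected windows containing no planted variant, with empty runs contributing zero. Until that supports 10%, describe your rate as nominal.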